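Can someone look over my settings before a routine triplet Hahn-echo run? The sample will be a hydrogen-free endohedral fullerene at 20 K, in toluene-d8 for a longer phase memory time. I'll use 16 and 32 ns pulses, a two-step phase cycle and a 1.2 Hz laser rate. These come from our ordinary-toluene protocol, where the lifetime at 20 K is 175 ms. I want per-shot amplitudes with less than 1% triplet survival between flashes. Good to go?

You are changing the environment to improve one property, while assuming that another, very slow one stays put. Slow decays are especially vulnerable to that. Whatever the surroundings contribute is added to the intrinsic rate, and an amount that would vanish beside a thousand per second is substantial beside five or six.

In your case, the solvent is meant to change spin dephasing, but it can also take away about a quarter of your 5.7 s⁻¹ decay rate. The probable reason, still unproven, is that lower-frequency C–D vibrations soak up electronic energy less well than C–H vibrations. Your present setting only just meets the target, at about 0.9% survival. In the new glass it could leave around 3%, so each amplitude would include more of the preceding shot than you think.

I'd change the laser rate. A fullerene needs no hydrogens of its own for a deuterated solvent to lengthen its triplet lifetime. Allow a factor of 1.3 to 1.4, giving about 230 to 245 ms, and plan around 0.8 Hz.

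There is little evidence on how much that factor varies, so begin with a delay-after-flash scan at 0.5 Hz, extending to at least 1.25 s. Fit the initial polarization loss and the slow absorptive decay separately. As long as spin–lattice relaxation is much faster, the slow one is your lifetime. Choose f ≤ 1/(4.6τ), and accept the setting once halving it alters neither the per-shot echo nor the fitted lifetime.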